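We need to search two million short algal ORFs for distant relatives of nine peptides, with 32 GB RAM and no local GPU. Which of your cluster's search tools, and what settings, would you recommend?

I don't have a cluster or a view of what's installed on yours, but I'd use HMMER, which is free and handles two million short ORFs comfortably in 32 GB without a GPU.

Remove exact duplicates, then run jackhmmer for each peptide with -N 5 --incE 0.001 --incdomE 0.001 -E 10 --cpu 8. Inspect new hits each round, since one low-complexity sequence can derail the profile. For very short queries, add --max to turn off the speed filters. Better still, gather known relatives from UniProt, align them with MAFFT L-INS-i, and use hmmbuild and hmmsearch. If these are secreted precursors, search both with and without the signal peptide, which can attract unrelated hits.

MMseqs2 with -s 7.5 --num-iterations 3 -e 10 --split-memory-limit 24G is a quicker alternative, though its prefilter can miss short, divergent matches. Below about 30 residues, try SSEARCH and motif or cysteine-spacing searches.

If those find little, use mean-pooled ESM-2 35M embeddings, starting with Manhattan or Euclidean distance on unnormalized vectors. Cosine can miss short, divergent relatives in large searches, possibly because it ignores vector length. This may not hold for every model or family, so check which metric ranks known relatives best against the full ORF set. The vectors take about 4 GB, but allow hours to days for CPU embedding, and time 10,000 sequences first.

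Spike in a few known relatives withheld from your profiles, and search a shuffled copy of the database to see where noise begins. Also check your ORF caller's minimum length, as a 100-codon default may already have discarded your targets.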